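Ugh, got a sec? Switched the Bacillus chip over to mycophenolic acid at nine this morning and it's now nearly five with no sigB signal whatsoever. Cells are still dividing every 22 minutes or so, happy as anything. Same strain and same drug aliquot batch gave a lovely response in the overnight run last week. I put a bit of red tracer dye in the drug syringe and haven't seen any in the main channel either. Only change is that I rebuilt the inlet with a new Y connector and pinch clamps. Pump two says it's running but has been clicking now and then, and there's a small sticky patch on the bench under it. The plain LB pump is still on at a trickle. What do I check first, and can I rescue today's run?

Check the pinch clamp on the drug line first, but stop pump two and release the pressure before opening it, or you could blast the cells out or lift the chip. No dye and 22-minute divisions say the drug isn't arriving. The clicking suggests a pump stalling against a blockage, and the sticky patch is probably medium forced out of a fitting.

Leave the LB running, put gloves on for the MPA, and isolate the drug branch from the chip. Back off the pusher, then check these:

- Look for a closed or misplaced clamp, a kink, or tubing still pinched flat after unclamping.
- Wipe the syringe, luer and joints with white tissue. Red marks the leak, so reseat or replace that part.
- Disconnect the drug line before the Y and pump into waste. Steady red drips put the blockage at the Y. No drips means the line, syringe or pump, so check that the plunger actually moves and the drive is engaged.

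Yes, you can very probably rescue it. The cells are healthy and effectively untreated, so you have eight hours of baseline. Load fresh drug medium with dye, prime until it is free of bubbles, and reconnect drop to drop. If the Y is suspect, go back to last week's inlet arrangement or connect the drug line directly.

Start pump two at your usual rate, then stop and clamp the LB, since even a trickle dilutes the drug. Watch for dye in the main channel and call its arrival time zero. The expected delay is the volume downstream of the Y divided by the flow rate, so investigate if it takes much longer.

Before leaving it overnight, confirm that the outlet is dripping, the joints are dry, the channels still hold cells, and you have enough medium and disk space for at least 10 more hours. Elongation should slow within about an hour. The sigB response to MPA usually builds over several hours, so judge the repair tonight by the dye and slower growth.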